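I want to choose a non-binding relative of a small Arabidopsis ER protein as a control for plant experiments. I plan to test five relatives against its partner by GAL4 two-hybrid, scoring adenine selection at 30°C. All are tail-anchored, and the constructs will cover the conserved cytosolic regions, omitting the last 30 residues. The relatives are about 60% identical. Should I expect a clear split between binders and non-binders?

You would be judging whole molecules by shortened ones. When the removed portion makes contacts or holds things in place, real differences in binding can disappear. A sugar on one antitrypsin variant, for example, stops favouring enzyme binding once the tips of its chain are clipped off, probably because it acts through those tips.

Your last 30 residues contain the anchor, which may be similarly involved. I cannot predict these particular pairs, but all five could be blank, and your chosen "non-binder" might bind perfectly well in plants.

Tail-anchored ER proteins can discriminate between partners in standard GAL4 two-hybrid when left whole, whereas anchor removal can eliminate the signal. Base your choice on full-length proteins, fused at the N-terminus and tested as both bait and prey, with the deletions in parallel. Include the known pair, empty vectors and an unrelated tail-anchored ER protein. Pick an expressed relative that stays negative while the known pair grows, and check it by co-immunoprecipitation in plants.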